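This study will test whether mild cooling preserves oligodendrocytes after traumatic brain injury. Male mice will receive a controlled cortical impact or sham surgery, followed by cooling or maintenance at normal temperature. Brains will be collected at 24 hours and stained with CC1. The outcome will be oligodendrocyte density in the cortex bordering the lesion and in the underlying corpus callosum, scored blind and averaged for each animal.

Cell identity will be verified before groups are compared. CC1 staining marks grey matter neurons in female mouse spinal cord 24 hours after moderate thoracic contusion, 0.5 to 1 mm rostral to the epicenter. Whether this extends to injured cortex is an open question. If it does, counting every positive cell could make damaged neurons look like preserved oligodendrocytes, however clean the shams appear.

1. Cortex and corpus callosum will be analysed separately. Callosal counts will use CC1 with a no-primary control on injured tissue. This borrows a working practice from spinal cord that has not been benchmarked against other options and provides no grey matter result.

2. Sham sections and sections from both injured groups will be co-stained with CC1 and guinea pig anti-NeuN, at the planned time and distance from the lesion. Large somata with pale nuclei will also identify neurons, because trauma can reduce NeuN.

3. Neighbouring sections will receive everything except CC1, with identical secondary antibodies and exposure.

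4. CC1 alone will be accepted in cortex only if neurons are unlabelled, small glia are distinct and the omission control is empty in the CC1 channel.

5. If neurons are labelled, counted cells must also show nuclear SOX10, detected with a non-mouse antibody in an additional channel. This is expected, on the basis of marker specificity, to reject neurons whatever the source of their signal.

6. If fluorescence persists without CC1, double-positive cells will be described only as oligodendrocyte lineage, since SOX10 is also present in precursors. Autofluorescence will be assessed on unstained tissue, mouse IgG blocking will be tried, and steps 2 to 4 will be repeated.

The cortical comparison will include only cells identified by staining that passes step 4 or confirmed by independent markers. All other positive cells will be tabulated separately as unresolved and potentially neuronal.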